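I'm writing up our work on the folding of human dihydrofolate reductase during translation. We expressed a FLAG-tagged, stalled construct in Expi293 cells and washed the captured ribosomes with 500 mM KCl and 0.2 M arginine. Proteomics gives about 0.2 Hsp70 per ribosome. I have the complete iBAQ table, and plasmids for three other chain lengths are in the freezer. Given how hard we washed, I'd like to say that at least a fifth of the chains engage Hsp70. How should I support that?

Hold off on "at least" until you know where the Hsp70 is bound. Your wash can create binding sites as well as remove chaperones. It can strip most of the 40S while leaving peptidyl-tRNA on the 60S, and the uncovered ribosomal segments may then resemble substrates. They could account for all of your 0.2.

1. Identify the particle from your existing table. Divide every iBAQ value by the mean for large-subunit proteins. The reductase should be near one. Depleted small-subunit proteins, together with recovered eIF6, which binds free 60S, indicate an exposed interface.

2. Purify the other lengths identically, making sure they span unfolded and folded states. Chain binding should generally change as sites emerge and become buried. A constant level, especially one resembling eIF6's pattern, points to a shared feature such as the ribosome or tag.

3. Map the contacts, which is the most informative experiment. Exchange into HEPES with 100 mM KCl, magnesium and no arginine. Crosslink with 1 mM DSBU for one hour at 25 °C. Search the mass spectra against the chain, all ribosomal proteins and all co-purifying factors, since an omitted partner cannot be found.

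4. Examine both ends of each Hsp70 link. Is the ribosomal site near the tunnel exit, or on a distant interface protein such as eL24? Links from the substrate-binding domain and lid suggest that Hsp70 holds that partner as a substrate.

5. Verify that your chain crosslinks to something, such as uL29 at the exit. Otherwise, missing Hsp70 links tell you little.

If occupancy varies with length and Hsp70 links directly to the chain, you have support for engagement. If it is constant and the links are solely ribosomal, report probable ribosome-associated background and make no claim about cotranslational binding.

The subunit-loss explanation is inferred from one nascent protein and one protocol, and may not apply to intact 80S. Missing crosslinks also cannot exclude binding. Testing engagement in cells would take gentler purification or in-cell measurements.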